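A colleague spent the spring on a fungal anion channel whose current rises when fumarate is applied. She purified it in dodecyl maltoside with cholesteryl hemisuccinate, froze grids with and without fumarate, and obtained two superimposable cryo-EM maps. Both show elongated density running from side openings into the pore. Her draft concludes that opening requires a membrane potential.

That conclusion is premature, because both samples contain a possible competitor. Cholesteryl hemisuccinate (CHS) can lodge in side openings, place its succinate on the ligand-binding arginines, and apparently hold the pore in lipid-plugged states. She should repurify without CHS from solubilization onward, image with and without fumarate, and classify on pore and lipid density without symmetry. Unplugged classes enriched by fumarate would reveal a masked response. The precedent is a single malate-activated channel, so hers needs this direct test. If removal changes nothing, bilayers and voltage come next.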